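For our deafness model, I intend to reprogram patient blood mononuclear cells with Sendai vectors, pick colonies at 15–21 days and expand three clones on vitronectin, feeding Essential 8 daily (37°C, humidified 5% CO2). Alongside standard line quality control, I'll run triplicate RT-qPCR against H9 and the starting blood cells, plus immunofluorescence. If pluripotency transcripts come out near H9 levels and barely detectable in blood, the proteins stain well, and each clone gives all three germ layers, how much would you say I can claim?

The strength of the claim depends first on whether the cells sustain pluripotency themselves. Sendai vectors supply OCT4, SOX2, KLF4 and MYC, so residual vector could inflate some transcript and protein signals. Ten passages at roughly 1:6 to 1:10 represent about 25–35 doublings, ample to remove the original inoculum and blood-cell transcripts. Sendai replicates in the cytoplasm, however, so clearance is slower than dilution predicts and often takes around ten passages or more. Standard quality control for these lines includes vector RT-PCR, which addresses this. NANOG and TRA-1-60 are also not vector-encoded, and successful differentiation argues against strong continuing transgene expression.

Culture selection works on a similar timescale. As a rough illustration, a variant starting at 1% with a 20% advantage per population doubling could become the majority within 30 doublings while retaining pluripotency markers. That is why routine quality control includes karyotype or copy-number testing. Performed near the banking passage, it leaves no particular reason to doubt these clones.

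The RT-qPCR comparison has ample range. A tenfold difference corresponds to about 3.3 cycles, and a thousandfold difference to about ten, whereas reference-gene differences between blood and stem cells might contribute roughly one or two. Normalisation could alter the quoted fold change, especially with blood near the detection limit, but could not plausibly produce the whole contrast.

With those results and passing quality control, including identity, genomic integrity, vector clearance, mycoplasma and confirmation of any known patient variant, the supported claim is three patient-derived iPSC clones with H9-like expression of the tested markers and demonstrated three-germ-layer potential. They are sound starting material for a deafness model. Claiming that they reproduce the disease requires differentiation into the relevant inner-ear cells and a phenotype relative to suitable controls, ideally corrected isogenic lines.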